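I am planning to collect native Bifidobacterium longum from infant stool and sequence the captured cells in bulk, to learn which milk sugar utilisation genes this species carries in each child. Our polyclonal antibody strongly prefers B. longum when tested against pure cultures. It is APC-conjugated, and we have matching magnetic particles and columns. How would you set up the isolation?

Begin with a split-sample pilot, because a selective antibody doesn't guarantee a single-species eluate. In Lactobacillus acidophilus capture, other bacteria come along despite ordinary column washing. If that happens to you, their sugar genes could be assigned to B. longum. Warm trypsin-EDTA reduces the carry-over for cultured L. acidophilus at about a tenth of a community, but your native cells may respond differently, and your antigen might be digested.

1. Label one stool suspension, wash, bind the particles and wash again.
2. Divide it equally, keeping one half in your normal separation buffer.
3. Resuspend the other half in 0.25% (w/v) trypsin-EDTA and hold it at 37 °C for 15 minutes.
4. Run each half on its own column, saving the eluates and flow-throughs.
5. Count fluorescent cells in all four fractions to compare recovery and spot any loss of label.
6. Plate and 16S-sequence both eluates, since cytometry can give a much higher purity than sequencing.

Adopt the treatment for the children's samples if it improves purity while recovery holds.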